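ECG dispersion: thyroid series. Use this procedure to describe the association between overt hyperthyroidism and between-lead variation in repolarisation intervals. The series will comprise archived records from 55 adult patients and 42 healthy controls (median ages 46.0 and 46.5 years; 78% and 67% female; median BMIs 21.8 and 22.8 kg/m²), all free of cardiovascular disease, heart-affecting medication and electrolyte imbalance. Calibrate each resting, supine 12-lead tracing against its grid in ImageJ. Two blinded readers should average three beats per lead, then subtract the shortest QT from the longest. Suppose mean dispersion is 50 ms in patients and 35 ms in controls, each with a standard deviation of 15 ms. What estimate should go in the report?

Report that mean QT dispersion is 15 ms greater in patients with overt hyperthyroidism than in controls, with a 95% confidence interval of about 9 to 21 ms. Give the group means and standard deviations alongside it, and state that the intervals are uncorrected for heart rate.

The standard error of the difference is 15 × √(1/55 + 1/42), or about 3.1 ms. With 95 degrees of freedom, this gives a margin of 6.1 ms and a t statistic of about 4.9 (p < 0.001). The difference amounts to one standard deviation.

The higher proportion of women among the patients might seem to call for adjustment, since repolarisation differs by sex. However, the imbalance is only 11 percentage points, so even a generous sex difference of 10 ms in dispersion would move the estimate by roughly 1 ms. The gaps of half a year in age and one BMI unit are also too slight to explain the result. The 15 ms difference stands as the estimate of the association.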